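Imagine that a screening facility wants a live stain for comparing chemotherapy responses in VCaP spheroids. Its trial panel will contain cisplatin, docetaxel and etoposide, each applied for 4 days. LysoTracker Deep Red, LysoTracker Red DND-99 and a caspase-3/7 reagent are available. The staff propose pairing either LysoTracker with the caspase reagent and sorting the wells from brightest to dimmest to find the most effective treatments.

Question 1. Will the brightest LysoTracker wells contain the most effective treatments?

No. The idea comes from the common use of these dyes as markers of cytotoxicity, senescence and apoptosis. In VCaP spheroids treated for 4 days, however, total Deep Red fluorescence decreases as dose rises and usually parallels ATP. The highest totals will tend to come from the least affected wells. Total signal also depends on spheroid size, so a low value can reflect arrested growth as well as cell death.

Question 2. Which stain should the staff choose, and what should they record?

They should choose Deep Red, because the same relationship with ATP has yet to be shown for Red DND-99. After treatment, they should stain with 20 nM dye for about 8 hours, image live, and add up the fluorescence within each spheroid's outline. That total, relative to vehicle, is the candidate viability measure.

They should also save mean intensity, area, roundness and caspase signal as separate values. Roundness helps identify a spheroid that looks large because it is coming apart. Spheroids wider than about 450 µm form apoptotic cores without any drug, so smaller ones are needed if this obscures the caspase response.

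Question 3. How should they decide whether the stain is good enough for screening?

They should prepare one dose-response plate with the full 4-day exposure, collect the images, and then measure ATP in the same wells. For each drug, they should overlay the two curves and plot total fluorescence divided by ATP against dose.

EC50s should agree within about twofold for docetaxel and etoposide. Cisplatin is an exception in VCaP, where Deep Red misses the ATP response at low doses, so they should retain ATP for that drug. Any other dose-dependent shift in the ratio calls for a different viability measure and tests for senescence or lysosomal effects. Where the curves agree, they should adopt total Deep Red and rank treatments by loss of signal.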